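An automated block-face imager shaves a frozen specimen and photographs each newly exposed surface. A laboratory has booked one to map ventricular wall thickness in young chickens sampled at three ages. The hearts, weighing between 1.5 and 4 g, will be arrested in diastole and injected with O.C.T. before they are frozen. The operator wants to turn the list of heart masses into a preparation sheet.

Work backward from the image. A thickness is the distance between two edges, so it requires an open cavity and an unbroken wall. Restoring end-diastolic volume would open the cavity, but the camera sees only what survives freezing. Watery medium expands as it solidifies, while freezing muscle stops stretching. This is probably why even a single stroke volume can split the thin right ventricle, whatever instrument later cuts it.

The fill must therefore be well below one stroke volume, yet sufficient to show the inner edge. For a heart of M grams, predicted stroke volume is 0.175 × M^1.05 mL. Taking half gives 0.0875 × M^1.05 mL per ventricle, roughly a third of an end-diastolic estimate. The sheet thus runs from 0.13 mL at 1.5 g to 0.38 mL at 4 g.

The factor of one half is a lightly tested working choice that this argument cannot prove. Try it on spare hearts of each age, reduce it if splits appear, and apply one final fraction throughout.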